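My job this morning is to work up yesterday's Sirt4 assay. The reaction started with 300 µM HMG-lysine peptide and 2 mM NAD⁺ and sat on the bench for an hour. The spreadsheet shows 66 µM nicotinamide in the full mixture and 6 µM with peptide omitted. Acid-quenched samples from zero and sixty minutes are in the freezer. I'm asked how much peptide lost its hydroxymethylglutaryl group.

I'm tempted to answer 60 µM, but this peptide makes Sirt4 burn NAD⁺ even when the HMG stays attached. Subtracting six doesn't fix that, as the blank had no peptide to stimulate it.

I'll pencil in 0.4 × 60, so about 24 µM product with 276 µM substrate left. That factor has little data behind it and may not suit our peptide. I'll run the frozen samples on LC-MS against standards, report the measured product, and divide it by 60 to get our own multiplier for future runs.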